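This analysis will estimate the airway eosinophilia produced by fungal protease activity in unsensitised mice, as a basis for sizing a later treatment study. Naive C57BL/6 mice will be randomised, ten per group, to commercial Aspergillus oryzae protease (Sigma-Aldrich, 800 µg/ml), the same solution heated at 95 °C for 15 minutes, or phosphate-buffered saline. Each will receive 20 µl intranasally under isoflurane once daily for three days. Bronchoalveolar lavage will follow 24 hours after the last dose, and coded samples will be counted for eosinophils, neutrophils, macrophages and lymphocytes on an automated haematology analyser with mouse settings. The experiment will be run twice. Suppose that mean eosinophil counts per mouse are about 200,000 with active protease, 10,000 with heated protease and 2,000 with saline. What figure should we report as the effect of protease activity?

Each dose is 16 µg, or 48 µg overall. I'd expect epithelial alarmins within hours and eosinophil recruitment through innate lymphoid cells over two to three days, so lavage at about 72 hours suits naive mice.

Could endotoxin in the preparation be responsible? Much of its activity should survive heating that denatures the protease, so the heated group carries it too. That group exceeds saline by only 8,000 eosinophils, against 198,000 for active enzyme, or about 4%. Even if heating halved a proportional endotoxin effect, I'd be misassigning only another 8,000 or so. Endotoxin also recruits mainly neutrophils, which are counted separately. It might modify the response to protease, but nothing here suggests it drives it.

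Could some enzyme survive heating? Fifteen minutes at 95 °C should leave very little, and even if survivors caused the entire 8,000 excess, my estimate would rise by only 4%.

I'd report active minus heated: about 190,000 eosinophils per mouse, a 20-fold increase, as the effect of this preparation's protease activity. I'd show saline as the baseline and size the treatment study on the intended reduction in that 190,000, using the between-mouse variation from both runs.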